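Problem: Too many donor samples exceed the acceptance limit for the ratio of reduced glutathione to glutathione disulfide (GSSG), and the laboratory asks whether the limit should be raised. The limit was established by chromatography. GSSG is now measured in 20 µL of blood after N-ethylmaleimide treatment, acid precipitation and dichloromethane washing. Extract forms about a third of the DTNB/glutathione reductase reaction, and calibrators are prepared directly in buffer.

Action: Leave the limit alone until GSSG is remeasured. Dichloromethane carried over in this much extract probably halves the reductase rate, which would double the ratio. Confirm this by comparing processed and plain calibrators.

Wash fresh supernatants three times with five volumes of 1-octanol, discarding the upper layer each time. This retains about 95% of the rate without evaporation. Process the calibrators likewise, then recalculate the ratios. Matching calibrators while keeping dichloromethane fixes the bias but leaves the signal halved, and chloroform or ethyl acetate would weaken it further.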